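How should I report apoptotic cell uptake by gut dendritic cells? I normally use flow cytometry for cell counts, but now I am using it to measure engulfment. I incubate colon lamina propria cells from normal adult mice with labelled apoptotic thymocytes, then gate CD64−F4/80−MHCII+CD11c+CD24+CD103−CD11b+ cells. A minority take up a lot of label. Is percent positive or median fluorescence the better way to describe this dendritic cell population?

Best answer: Establish which cells are eating before choosing a statistic. Your gate admits atypical colonic macrophages that express CD24 and lack both CD64 and F4/80. They ingest apoptotic cells readily, whereas the dendritic cells do so weakly, so they could account for much of your bright minority.

Repeat the assay with antibodies to CD14 and CD26, and display those two within your final gate. Use staining controls to draw the lines, with CD103+ dendritic cells as a CD14−CD26+ landmark and conventional macrophages as a CD14+CD26− landmark. Report percent positive separately for CD14−CD26+ conventional dendritic cells, CD14+CD26+ colon-specific dendritic cells and CD14+CD26− macrophages.

Avoid putting CD14 in your dump channel. Around three in ten cells in your gate are likely to express it, and those include genuine dendritic cells.

Describe your existing results as uptake by "CD64−CD103−CD11b+ mononuclear phagocytes." The classification has support from only one laboratory, so examine sorted cells under a microscope as well. Expect vacuoles in the CD14+CD26− fraction and dendritic shapes in the others.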